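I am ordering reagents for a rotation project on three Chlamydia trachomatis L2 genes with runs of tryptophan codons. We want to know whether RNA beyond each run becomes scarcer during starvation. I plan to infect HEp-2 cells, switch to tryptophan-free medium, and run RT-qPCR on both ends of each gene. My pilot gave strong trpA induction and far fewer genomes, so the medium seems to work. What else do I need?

Order indolmycin, interferon-gamma, and primers for ytgA and ytgD. Your pilot shows that the bacteria feel a shortage, but that can happen without the downstream RNA loss seen in ytgCR under harsher treatment. Your design could give three false negatives.

Set up four arms: replete medium, tryptophan-free medium plus vehicle, tryptophan-free medium plus 120 µM indolmycin, and interferon-gamma. Indolmycin blocks tRNA charging and competes with tryptophan, hence the medium. Try it between 8 and 28 hours after infection. Titrate interferon dose and timing, starting around 0.5 ng/mL.

Before interpreting any candidate, check that treatment lowers ytgD:ytgA. Use the replete value as your baseline, since ytgD normally sits at least fivefold below ytgA.

Next, flank each run with amplicons of 95–105% efficiency and compare 2^(Ct5′ − Ct3′) between arms. Include groEL_1 and ompA for specificity, choosing the shortest effective exposure because ompA may eventually respond too.

The treatment difference rests on limited evidence from one gene, and some tryptophan runs show no polarity even under harsh conditions. Your positive control makes such a negative interpretable.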